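Microcalorimetry is supposed to detect toxicity from the heat that bacteria release. My reading warns against reducing the trace to its initial growth rate: later phases may respond differently, and changes in maximum speed and apparent nutrient affinity can offset each other.

Carbon-13 tracing can also give false reassurance that nothing is happening. Trypanosome parasites incorporate labelled acetate into fatty acids, yet the total looks unlabelled, probably because so much unlabelled fat surrounds it. Each readout mixes components that behave differently.

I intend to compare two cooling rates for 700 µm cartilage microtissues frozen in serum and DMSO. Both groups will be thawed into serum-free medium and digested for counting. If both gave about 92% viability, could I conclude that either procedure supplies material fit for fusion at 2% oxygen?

My count is a mixture too, so a large quiet component could mask a small stricken one. I don't need cancellation, since the core can swamp the surface just as old fat swamps new. At this diameter, 92% fits either scattered deaths or a completely dead 10 µm skin. I might approve two damaging procedures.

Both share a direct dilution that can kill surface cells, presumably from sudden protein loss, and leave enduring, glycosaminoglycan-poor joints. I'll remove DMSO in warm 90% serum instead, then step through 50% and 10% for five minutes each before going serum-free. I'll judge fitness from confocal live/dead images and day-fourteen Alcian blue sections.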